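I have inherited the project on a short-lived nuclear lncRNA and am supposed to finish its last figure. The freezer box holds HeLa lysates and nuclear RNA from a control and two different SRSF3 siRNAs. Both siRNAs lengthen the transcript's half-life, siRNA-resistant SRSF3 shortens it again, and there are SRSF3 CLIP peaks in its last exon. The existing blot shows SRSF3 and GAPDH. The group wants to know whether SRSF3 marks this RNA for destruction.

What else did these cells lose? Depleting SRSF3 in HeLa also brings down NEXT, the adaptor that feeds RNAs to the nuclear exosome. That could explain much or all of the longer half-life, whatever the CLIP peaks show. The second siRNA and the rescue only address off-target effects, since putting SRSF3 back could bring NEXT back too.

My first job is therefore a fuller western. I will probe each lysate for the NEXT proteins RBM7, ZCCHC8 and MTR4, plus RRP40, SRSF3 and GAPDH. Loading the control at full, half and quarter strength will let me size any loss.

I will also assay a promoter upstream transcript in the stored RNA, and prepare an RRP40 knockdown to show what failed decay looks like. If the proteins and that NEXT substrate hold steady, this explanation becomes unlikely. Otherwise I want a binding-site mutant in undepleted cells, measured in both compartments in case export changes.

For now, my legend will say that SRSF3 promotes turnover, and will name NEXT loss as a possible route.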